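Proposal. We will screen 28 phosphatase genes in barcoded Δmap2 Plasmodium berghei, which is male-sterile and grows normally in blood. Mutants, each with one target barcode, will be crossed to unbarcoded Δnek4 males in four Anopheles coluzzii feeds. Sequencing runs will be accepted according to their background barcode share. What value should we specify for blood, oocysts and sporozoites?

Review. Any fixed value presumes that the enabling deletion is otherwise silent. Because biological functions overlap in their equipment, deletions often aren't. A dispensable bacterial gene can look essential, possibly because removing it also reduces output from vital genes on the same transcript.

Here the overlooked function is development after fertilization. Although inheritance predicts 50% throughout, Δmap2 delivers that only in blood. Its share is lower and inconsistent in both mosquito stages, perhaps because sporozoites form poorly, and the evidence is too thin to supply a number. You would reject sound sequencing runs.

Please substitute Δhap2, and use the 50% expectation to test the donor. Pilot through day 12 midguts and day 21 glands, reporting the background share for every replicate. A decline, or scatter well beyond that in blood, should prompt a change of line.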